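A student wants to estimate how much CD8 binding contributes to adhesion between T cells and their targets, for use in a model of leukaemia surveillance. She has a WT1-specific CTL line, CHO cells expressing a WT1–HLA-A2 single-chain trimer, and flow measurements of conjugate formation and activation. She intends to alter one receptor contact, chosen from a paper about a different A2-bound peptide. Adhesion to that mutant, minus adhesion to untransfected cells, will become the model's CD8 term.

The contact was mapped with another peptide, so changing it may not silence her TCR.

**How could this distort the CD8 term?** A borrowed hotspot mutation such as K66A can leave recognition, inflating adhesion, or reduce trimer expression despite tethering, lowering it.

**What should she build?** She should try V152E, numbered from the mature heavy chain, which can abolish activation while sparing CD8 function.

**When can she use it?** Evidence is limited, so she must first see background CD107a, IFN-γ and TNF at high expression matched to wild type.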